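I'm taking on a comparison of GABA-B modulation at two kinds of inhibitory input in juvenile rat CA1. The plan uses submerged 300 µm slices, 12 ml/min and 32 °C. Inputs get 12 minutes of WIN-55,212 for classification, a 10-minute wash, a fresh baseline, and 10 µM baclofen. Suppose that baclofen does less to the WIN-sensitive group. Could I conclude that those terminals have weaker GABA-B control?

The treatment that defines my groups also acts on the quantity I compare, and it acts in only one group. If such a treatment persists, it can create a difference by itself. Prolonged doses of lipophilic substances do persist, probably by accumulating in tissue, and taking a fresh baseline simply hides the leftover effect.

My sensitive inputs would meet baclofen with release still suppressed by WIN. Since both drugs inhibit presynaptic calcium entry, baclofen's effect could be partly masked. I might credit the terminals with a weakness that I had imposed, so the conclusion wouldn't stand.

I needn't abandon the drug order, though. Classification takes only a short, submaximal pulse, and on this rig that should be reversible. I'll give 1 µM WIN for 2 minutes, without waiting for a plateau, and look for a fall averaging about 40%. With so few sweeps, I'll include failures and compare baseline windows of the same length. After about 5 minutes of washing, without antagonist, the amplitude must be stably back in its original range before baclofen goes on. The evidence for this recovery is modest, and amplitude can't prove that receptors are empty, so I'll also run controls with baclofen first.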